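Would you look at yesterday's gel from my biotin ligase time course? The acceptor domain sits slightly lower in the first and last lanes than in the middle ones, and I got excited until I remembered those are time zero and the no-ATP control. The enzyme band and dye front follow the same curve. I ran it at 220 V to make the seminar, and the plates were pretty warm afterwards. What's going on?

That sounds like uneven running from an overheated gel. The enzyme and dye front bend too, so the curve isn't evidence of biotinylation. Heat usually makes the middle run faster, so with your edges ahead, uneven contact or a leak along the spacers may have contributed.

Rerun at 100 to 120 V with cold buffer and a full tank, checking the seal first. Fill the outer wells with sample buffer and put the controls beside the last time point.

The reaction may well have worked, since biotin adds only 226 Da, usually invisible on SDS-PAGE. To see it, boil and cool the samples, add a twofold molar excess of streptavidin for five minutes, and load without reheating. Remove free biotin first, or it will block the streptavidin. Biotinylated acceptor will shift well up the gel.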